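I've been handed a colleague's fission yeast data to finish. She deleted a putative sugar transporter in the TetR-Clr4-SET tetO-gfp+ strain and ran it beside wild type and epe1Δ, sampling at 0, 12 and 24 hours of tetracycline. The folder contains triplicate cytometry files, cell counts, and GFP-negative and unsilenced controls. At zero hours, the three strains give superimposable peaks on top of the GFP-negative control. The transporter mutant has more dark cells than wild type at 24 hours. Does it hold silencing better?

A hasty write-up could get this wrong by seeing the word "sugar" and dismissing the late dark cells as uninterpretable. I know where that worry comes from. With git3Δ or low glucose, this reporter can be poorly silenced before tetracycline, even though Epe1 is reduced and spreading increases at a native boundary. Then later off fractions mix initial silencing with inheritance, and dividing by the starting fraction doesn't untangle them.

But that problem requires a different starting state, and my zero-hour peaks coincide at background. The whole distributions agree, with nearly every cell off. I can use the ordinary release analysis.

1. I'll apply the same single-cell gating to every file and fix the off threshold at the 99th percentile of the GFP-negative control. The unsilenced control shows me where fully reactivated cells should fall.
2. For each replicate, I'll calculate retention as the off fraction at 12 or 24 hours divided by its own zero-hour off fraction. The denominators are large and alike, so the ratio will be stable.
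3. I'll convert the counts into doublings, using log2 of the fold increase after correcting for dilutions, and plot retention against both doublings and hours. If the mutant's advantage disappears per doubling, slower division could explain it.
4. I'll check that wild type reactivates and epe1Δ stays mostly dark, which tells me that release worked and that the assay detects persistence.
5. I'll compare mutant and wild type using the cultures as replicates, and show the individual values with the difference and its uncertainty.

If the mutant retains more silencing at comparable doublings, I'll report improved inheritance at this reporter. I won't attribute it to Epe1, since these files don't address mechanism. I have no reason to presort cells or repeat the experiment before answering her question.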